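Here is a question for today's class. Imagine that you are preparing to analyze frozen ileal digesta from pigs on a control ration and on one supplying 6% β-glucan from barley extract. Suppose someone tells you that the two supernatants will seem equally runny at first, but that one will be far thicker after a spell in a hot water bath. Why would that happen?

The effect is real, but its cause is unsettled. Thawed supernatants barely differ, while after heating the extract sample is several to almost a hundred times as viscous as the heated control. Perhaps freezing takes β-glucan out of solution and heat puts it back. Or perhaps heat creates thickness the pig never had. The extract's other polysaccharides could contribute too. You can act without choosing an explanation. Read both groups, give both 10 minutes at 80°C, cool them and reread. Compare heated with heated, and report both sets of numbers.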